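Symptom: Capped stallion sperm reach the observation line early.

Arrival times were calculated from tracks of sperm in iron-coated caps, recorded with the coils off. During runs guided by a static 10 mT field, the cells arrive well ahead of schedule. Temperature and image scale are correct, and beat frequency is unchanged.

Recalculate the schedule from forward progress measured with the field on. Coils-off timing treats the tail as a fixed motor, yet restraining head yaw probably alters its waveform, so that each beat covers more distance. Bull sperm in caps can become about 1.6 times faster, but that figure is tentative and stallions need their own. Toggle the field while tracking one cell, and divide speed by beat frequency in each state. A reversible rise in that ratio, with no drift of empty caps, points to a real swimming gain.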